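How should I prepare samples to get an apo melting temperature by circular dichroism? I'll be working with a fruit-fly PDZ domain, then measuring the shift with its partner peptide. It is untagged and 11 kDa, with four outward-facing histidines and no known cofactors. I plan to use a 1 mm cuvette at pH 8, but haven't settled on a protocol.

Best answer: "Apo" is a claim about what's absent, and leaving out the ligand doesn't establish it. Molecules can hang on to things they meet during preparation, and those that bind the folded state postpone unfolding. Your histidines could do this with metal from reagents, making you overstate the domain's stability. Whether yours does is something to measure.

Ordinary proteins, as well as metalloproteins, can pick up ions like zinc that may inflate Tm, so prepare two sets. Keep one untreated. For the other, wash Chelex in your buffer until it holds pH 8, then treat protein, buffer and peptide separately with about 50 mg/mL for an hour. Remove the beads, store in metal-free plastic, and recheck pH and concentration. Melt both sets in triplicate, with and without peptide. If treatment clearly lowers Tm, see whether one equivalent of zinc restores it. Quote the treated baseline and shift, and say how you treated them.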